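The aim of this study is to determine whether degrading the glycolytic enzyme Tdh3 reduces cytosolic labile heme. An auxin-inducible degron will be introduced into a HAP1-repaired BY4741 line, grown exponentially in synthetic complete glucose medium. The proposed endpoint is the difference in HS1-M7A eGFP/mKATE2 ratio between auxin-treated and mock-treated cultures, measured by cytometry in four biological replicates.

The endpoint sensor will be fixed after calibration. M7A's standard 20-60% occupancy depends on unrepaired HAP1. After repair it is often below 10%, occasionally 40%, so a loss could go unseen.

We will measure untreated M7A and HS1 on two days as (R − R_empty)/(R_full − R_empty), using ratios from depleted and hemin-saturated references. M7A stays if it clears both limits beyond replicate noise. An empty M7A beside a well-loaded HS1 will count as normal, not as deficiency. HS1, favored only by its baseline, will then become the endpoint provided it detects partial depletion by succinylacetone.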